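An autophagy researcher naturally assumes that the fast gel band of the protein LC3B is its lipid-attached form. In purified reactions, however, a soluble intermediate can run there too, inflating the apparent yield until the membranes are spun down separately.

Likewise, aggregated synuclein at the bottom of a sucrose gradient is usually counted as fibrils, although dense, non-fibrous clusters can settle beside them. In both cases, one position holds two species, and the expected one gets all the credit.

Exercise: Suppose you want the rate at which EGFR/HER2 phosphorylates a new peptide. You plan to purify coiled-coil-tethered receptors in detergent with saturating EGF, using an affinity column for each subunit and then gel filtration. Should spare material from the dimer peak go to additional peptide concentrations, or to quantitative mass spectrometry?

Solution: The peak, like the band and the layer, is only a position. EGF promotes similarly sized EGFR homodimers, which will raise your rate if they are faster and lower it if slower.

Choose mass spectrometry. Limited evidence suggests that homodimers can make up about half of such a preparation, surviving both affinity columns by an unknown route. Measure the EGFR:HER2 molar ratio, R. Assuming only these two dimers, acting independently, the heterodimer fraction is f = 2/(R + 1), and its rate is [observed rate − (1 − f) × homodimer rate]/f. Assay EGFR alone to obtain the homodimer rate. Cross-check by replacing EGFR's dimerization arm, which disrupts homodimers but spares HER2 pairing and phosphorylation, and remeasure R for that variant.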